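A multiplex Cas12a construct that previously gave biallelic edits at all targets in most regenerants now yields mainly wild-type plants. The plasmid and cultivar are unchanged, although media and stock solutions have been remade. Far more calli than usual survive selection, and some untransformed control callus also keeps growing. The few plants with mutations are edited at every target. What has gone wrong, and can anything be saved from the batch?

Your selection has almost certainly failed, and most of the regenerants are untransformed escapes. Untransformed callus should not keep growing, and the few plants edited at every target show that the construct still works.

The likeliest cause is the new selective stock being too weak, through a dilution error, a different supplied concentration or degraded material. Next is the medium preparation, with too little agent added or the agar too hot. Replace the stock from a fresh lot, recheck the calculation and add it at 50 to 55 °C. If you select with phosphinothricin, also check whether glutamine or casein hydrolysate went into the new medium, since these weaken it.

To tell these apart, plate untransformed callus on the suspect medium, on carefully made medium with the suspect stock, on medium with fresh stock and on medium without selection. You should know in two to three weeks. If only the suspect medium fails, blame preparation, and if both containing the suspect stock fail, blame the stock. If fresh stock fails too, check the base recipe and run a kill curve. For hygromycin in rice, for example, 50 mg/L is usual.

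The batch is worth screening, as it may hold nearly the usual number of real events among the escapes. Keep the edited plants and confirm their alleles. Test the rest by PCR for Cas12a, with an endogenous gene as a control, and sequence the targets only in positives. Residual Agrobacterium can give false positives, so sample new leaves.

Move the remaining calli onto fresh selection now, in small pieces that touch the medium, for two rounds of about two weeks. Regenerate only vigorously growing sectors, tracking their origins so that siblings aren't counted as independent lines. Weak selection favours chimeras, so genotype two separate leaves or tillers from each keeper. Start fresh callus meanwhile in case you end up with fewer than three good lines, and include an untransformed plate with every new batch of medium.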